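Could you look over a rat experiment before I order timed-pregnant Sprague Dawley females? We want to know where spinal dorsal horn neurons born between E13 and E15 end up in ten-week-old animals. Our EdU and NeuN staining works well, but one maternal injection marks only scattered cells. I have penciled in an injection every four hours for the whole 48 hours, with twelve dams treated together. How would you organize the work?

I would hold off on the twelve dams until you know which schedule lets them rear pups. In ICR mice, a day of 15 mg/kg injections every four hours can cause anything from partial to nearly complete loss around birth, apparently depending on embryonic stage. Those limits are not established for rats, so you need your own pilot.

1. Split the period into E13–E14 and E14–E15, using separate dams.
2. With veterinary approval, try four intraperitoneal injections of 15 mg/kg, six hours apart. This is only a starting point borrowed from mice.
3. Follow litters from both windows through delivery and nursing, recording stillbirths and abandonment. Success on one day does not clear the other.
4. If losses are heavy, give fewer injections at wider intervals. Smaller doses at the same frequency are untested, and handling may be part of the problem.
5. Once pups survive, compare labeled cell density at birth with a single-injection control.
6. In adults, divide EdU-positive neurons by all NeuN-positive cells at several spinal levels. The windows can overlap, so their sum cannot prove complete labeling.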